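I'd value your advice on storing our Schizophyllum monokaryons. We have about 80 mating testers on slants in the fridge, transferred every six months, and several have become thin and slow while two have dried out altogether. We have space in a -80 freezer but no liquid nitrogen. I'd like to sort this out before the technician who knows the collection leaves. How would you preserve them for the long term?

I'd freeze them at -80 as agar plugs in glycerol. Schizophyllum generally keeps for years this way without liquid nitrogen.

Grow each strain on complete or malt extract agar at 25 to 30 °C for four to six days. Put five plugs from just behind the margin into a cryovial with 1 mL of sterile 15% glycerol, leave for an hour, then cool at about 1 °C per minute in an isopropanol freezing container. Make four vials per strain, keeping two as untouched masters, ideally in another freezer. To revive, thaw quickly at 30 to 37 °C, blot the plugs and plate them. Test one vial of each after a couple of weeks, and keep the slants until they pass. Any that recover poorly can be frozen on colonized sterile millet instead.

Start the ailing strains now. Thin growth may just reflect tired slants, in which case a passage or two on fresh plates will restore it. If it persists, suspect the common spontaneous thin mutation, which gives sparse aerial growth and often wavy or corkscrew hyphae. That won't recover, so subculture from a normal fluffy sector or the oldest surviving slant. Cover the two dried slants with sterile malt broth for a day or two, then plate fragments and allow three weeks, as this fungus tolerates drying well. Failing that, request replacements from the original lab or the Fungal Genetics Stock Center.

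While the technician is still there, confirm that each strain lacks clamps, check its markers, and mate it with known compatible and incompatible partners, preferably using the revived cultures. Record mating types, origins, quirks and box positions together, with a photograph of each healthy colony. Freeze first if time is short, since you can verify later.

For a backup that survives freezer failure, keep plugs in sterile water in tightly sealed tubes at room temperature, checking them yearly. Then replace working slants from frozen stock rather than from each other.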